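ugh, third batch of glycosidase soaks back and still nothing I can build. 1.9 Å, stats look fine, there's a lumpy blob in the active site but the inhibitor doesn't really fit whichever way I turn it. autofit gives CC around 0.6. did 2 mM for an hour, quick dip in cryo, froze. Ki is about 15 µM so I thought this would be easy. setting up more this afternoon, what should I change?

Change the cryo first. If it's glycerol or ethylene glycol, my best bet is that this is your blob. Polyols mimic sugar hydroxyls, and 20% glycerol is about 2.7 M against your 2 mM inhibitor, so even a quick dip can displace it. Use Paratone or another oil, or about 25% PEG 400 if your condition tolerates it. Avoid sugars, and keep inhibitor at full concentration in any aqueous cryo to prevent washout.

Next, suspect the buffer. Tris and Bis-Tris often bind glycosidase active sites, and your Ki may be much weaker at the crystallization pH. Move crystals through a few drops of mother liquor made with MES, HEPES or acetate, as near the assay pH as they'll stand.

The third candidate is partial occupancy from slow entry or poor solubility. Go to 10 to 20 mM if it dissolves, keeping DMSO around 5% or less and checking the pH afterward. However, if the inhibitor has a cleavable glycosidic bond, the blob could be product, and you'd want soaks of a few minutes or an inactive mutant.

Before setting up, spend twenty minutes refining one or two molecules of cryoprotectant or buffer into the blob. A clean difference map with sensible B-factors and hydrogen bonds is a good sign you've found the culprit. Compare with an unsoaked dataset if you have one, since the same blob there rules out your inhibitor.

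This afternoon I'd soak at 10 mM in the replacement buffer for ten minutes, two hours and overnight, freezing three crystals from each in the new cryo. Include two without inhibitor as controls. Also run a quick inhibition assay with each mother liquor and cryo ingredient added, which can expose a competitor before you spend more beamtime.

As a fallback, put down a seeded co-crystallization tray with 1 to 2 mM inhibitor. Make that your main route if soaked crystals crack or a symmetry mate blocks the site.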